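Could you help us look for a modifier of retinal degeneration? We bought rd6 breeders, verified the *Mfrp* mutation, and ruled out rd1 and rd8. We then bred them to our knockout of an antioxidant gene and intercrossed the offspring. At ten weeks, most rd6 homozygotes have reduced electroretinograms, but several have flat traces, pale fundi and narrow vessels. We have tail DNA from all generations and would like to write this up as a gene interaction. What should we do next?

Test that DNA for *Pde6b* rd10 before attributing anything to the knockout. It can be present in commercial rd6 stock, and homozygosity produces the picture you describe, with the outer nuclear layer gone by six weeks. Your rd1 assay would call those mice wild-type because it targets exon 7, while rd10 is in exon 13.

1. **Read the missing site.** Amplify exon 13 separately from all founders and from severe and mild offspring. Sanger sequence c.1678C>T. On the coding strand, C alone indicates wild-type, a double C/T peak indicates a carrier, and T alone indicates a homozygote.
2. **Compare genotype with severity.** If the flat traces follow homozygous rd10 regardless of knockout status, they don't support your interaction. Ordinary-looking parents are no defense, as two carriers yield about one homozygote in four.
3. **Rebuild the cross.** Use rd6 homozygotes verified as wild-type for rd1, rd8 and rd10, with equally clean knockout partners. Replace carriers or breed the allele out through noncarriers. Store DNA and screen each new import before pairing.
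4. **Look earlier.** Perform optical coherence tomography on the first new litters at four and six weeks. Expect rd6 alone to keep its outer nuclear layer. Detachment or marked thinning in some pups, unrelated to knockout genotype, suggests another mutation. Continue checking subsequent generations, where hidden recessives may emerge.
5. **Search broadly if necessary.** If outliers stay unexplained, sequence whole genomes of affected and unaffected relatives to around 30-fold. For an affected-by-unaffected mating with both kinds of pups, retain variants homozygous in affected and heterozygous in unaffected mice. Separately retain those heterozygous in affected and absent in unaffected mice. Examine coding changes first, then confirm in more relatives.

Treat rd10 as a possibility until you see the traces, because it is known from only one rd6 colony. Even if you find it, you would need rd10-only mice to say whether any detachment requires both mutations.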